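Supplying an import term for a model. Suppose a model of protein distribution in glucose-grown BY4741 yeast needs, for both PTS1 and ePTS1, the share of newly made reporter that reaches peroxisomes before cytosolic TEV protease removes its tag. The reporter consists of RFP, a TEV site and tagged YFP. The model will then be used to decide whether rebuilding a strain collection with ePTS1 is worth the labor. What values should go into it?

Take the values from microscopy. Intact-band fractions on westerns come out alike for these tags and would wrongly make rebuilding look pointless, whereas images at high protease show about tenfold greater peroxisomal enrichment with ePTS1. Image both strains at the same high protease level, and find B, the ratio of mean RFP brightness in peroxisomes to that in cytosol. Convert it with f = Bv/(Bv + 1 − v), using a peroxisomal volume share of v ≈ 0.0085. Thus B = 6 corresponds to roughly 5%. Enter these fractions as estimates for that protease level, and base the rebuilding decision on them.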